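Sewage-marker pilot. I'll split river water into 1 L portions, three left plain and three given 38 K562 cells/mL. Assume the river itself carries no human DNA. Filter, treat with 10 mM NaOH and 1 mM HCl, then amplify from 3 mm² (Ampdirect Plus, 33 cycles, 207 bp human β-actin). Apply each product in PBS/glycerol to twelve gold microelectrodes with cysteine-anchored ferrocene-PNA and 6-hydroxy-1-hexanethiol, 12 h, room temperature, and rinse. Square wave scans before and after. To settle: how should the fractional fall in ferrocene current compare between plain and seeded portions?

Single-stranded PNA is flexible, so its ferrocene reaches the gold easily. Hybridisation stiffens the probe and holds the label away, lowering the square wave peak. The fall therefore depends on whether PCR has made the target, which is heat-denatured as usual before application.

Each seeded litre contains 38,000 cells. Assuming roughly 1,000 mm² of working filter, 3 mm² carries about 100 cells, or a few hundred target copies. That is enough for 33 cycles even with some loss, and Ampdirect Plus is formulated to tolerate inhibitors in crude samples.

Plain portions have no human template. Animal actin would have to match both primers and the mismatch-sensitive PNA to interfere, which is unlikely with human-selective sequences. Drift from the 12 h soak and rinse affects both sets alike.

Seeded portions should show a clearly larger fractional fall, with plain portions showing only a small background change. Calculate (before − after)/before for each electrode, average the twelve, and compare three portions against three. After endpoint PCR, the difference indicates presence rather than cell number.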